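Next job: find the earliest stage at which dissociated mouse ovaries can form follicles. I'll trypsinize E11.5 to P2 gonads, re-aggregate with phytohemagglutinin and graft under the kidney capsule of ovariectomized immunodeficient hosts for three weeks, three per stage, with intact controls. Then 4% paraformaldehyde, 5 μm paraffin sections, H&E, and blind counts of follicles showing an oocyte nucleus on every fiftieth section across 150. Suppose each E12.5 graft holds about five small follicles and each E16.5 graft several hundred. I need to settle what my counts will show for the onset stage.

I'll start with what could remove follicles before I count them. Trypsin strips surface proteins and loses cells, and phytohemagglutinin forces new contacts, either of which might hurt young gonads more. My intact controls help reveal that, and I'm supposing that five follicles form at E12.5 anyway. Fixation and paraffin shrink the tissue somewhat but should leave them recognisable.

The microtome and my counting rule matter much more. Every fiftieth section across 150 gives just three sections, 250 μm apart. A small oocyte's nucleus is roughly 10 μm across and recognisable in two or three consecutive sections, so each follicle has about a 5% chance of being counted. Five follicles give an expected count of 0.25 per graft. Each graft will then read zero roughly three times in four, and all three will read zero nearly half the time, or more often if the follicles cluster. An E16.5 graft holding 300 would give about 15, and be reliably positive.

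Could somatic overgrowth in the younger grafts make this worse by spreading the oocytes out? At fixed section spacing, the chance of hitting a nucleus depends on its size, however far away its neighbours are. Overgrowth matters only if it pushes follicles outside the 750 μm I cut. Even a compact graft would suffer the sampling loss.

So my counts will show clear follicle formation at E16.5 and either nothing or a stray follicle or two at E12.5. I would probably place the onset too late, at the stage when follicles become abundant, although E12.5 cells are already competent. Zeros at E11.5 would be equally uninformative. I'll section each graft completely, keep all the ribbons, and examine every section from early or apparently negative grafts, following neighbouring sections to avoid double counting. Sparse sampling will do only for the follicle-rich stages.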